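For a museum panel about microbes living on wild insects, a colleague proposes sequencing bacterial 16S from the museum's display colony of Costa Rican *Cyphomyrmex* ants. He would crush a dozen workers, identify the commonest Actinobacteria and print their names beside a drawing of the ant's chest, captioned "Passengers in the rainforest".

These samples cannot support that caption. In Panama, fungus farmers kept in captivity can bear surface bacteria that their wild counterparts lack. Lower attines there, the group that includes *Cyphomyrmex*, also carry *Pseudonocardia* mainly in the gut, so crushing could put an intestinal resident on the chest drawing. Costa Rican ants may or may not follow suit, and deserve equal caution.

He should obtain wild workers, both newly emerged and foraging, then directly sequence their dissected chest plates and guts separately, including blanks. The drawing should name only bacteria found on those plates.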